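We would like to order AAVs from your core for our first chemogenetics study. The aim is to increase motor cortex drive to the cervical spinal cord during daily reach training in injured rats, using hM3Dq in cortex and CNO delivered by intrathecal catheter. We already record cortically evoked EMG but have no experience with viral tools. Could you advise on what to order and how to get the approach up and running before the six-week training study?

I would keep hM3Dq but activate it at the cortical cell bodies with systemic agonist. Intrathecal CNO would act mainly on corticospinal terminals, where Gq signaling is not a dependable way to increase release and could reduce it. Systemic dosing also spares you six weeks of catheter maintenance.

Order AAVretro-hSyn-Cre for the cervical cord, plus AAV8-hSyn-DIO-hM3Dq-mCherry and a matching DIO-mCherry control for cortex, at around 5 × 10¹² to 1 × 10¹³ vg/mL. This restricts expression to corticospinal neurons, although their brainstem collaterals will also be driven. If spinal injections are impractical, cortical AAV8-CaMKIIa-hM3Dq-mCherry is simpler but less selective. Arrange biosafety approval first, and store single-use aliquots at −80 °C.

Start with four to six 500 nL injections in forelimb cortex opposite the trained paw, about 1.5 mm deep, at 100 nL/min. Place two to four 300 to 500 nL injections in C6 to C8 gray matter on the trained side. Inject before injury if possible, because severed axons cannot collect virus below the lesion, and allow four weeks for expression.

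Pilot with about six hM3Dq rats and four controls, including injured animals. Compare vehicle with 1 to 3 mg/kg CNO or 0.1 mg/kg deschloroclozapine intraperitoneally, recording EMG recruitment curves before dosing and for two hours afterward. Look for lower thresholds or larger responses, keep any anesthesia constant, and confirm c-Fos in mCherry-positive neurons. Choose the lowest effective dose that causes no twitching, seizures or poorer reaching.

For the study, dose about 30 minutes before training with CNO, or 10 to 15 with deschloroclozapine. Include equally trained hM3Dq plus vehicle and mCherry plus agonist groups, and repeat the EMG every two weeks, since responses may wane with daily dosing.

If spinal restriction is essential, test intrathecal CNO against EMG in the pilot and proceed only if it consistently enhances responses. Should neither route work, electrical motor cortex stimulation is an established fallback that suits your equipment.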